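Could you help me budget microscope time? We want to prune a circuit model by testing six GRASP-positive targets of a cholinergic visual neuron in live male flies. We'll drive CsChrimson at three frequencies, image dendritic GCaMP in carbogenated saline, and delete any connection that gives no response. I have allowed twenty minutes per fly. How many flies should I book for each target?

The booking depends on what entitles you to delete a connection. You would be judging one input by the output of a cell that is still receiving all its others. Wherever opposing influences meet before the point of measurement, a working input can register as zero, and replication only makes that zero more precise.

Here the opposition is the living brain's inhibition, which can suppress a target's entire calcium response across several stimulation patterns, even while another target responds strongly. Your errors would therefore run in one direction, leaving the model short of real pathways.

Book 10-20 flies per group, with slots long enough for a second recording. When a target is silent in saline, bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626 to block inhibitory receptors. Image the same dendrites again with the drugs present, and allow time to try 300 µM picrotoxin in the mixture too.

You will also need slots for flies raised without retinal and given identical drugs, because disinhibition makes even unconnected cells spontaneously active. Keep any pathway whose response is locked to the light and absent from those controls, reporting its saline result alongside. Enter targets that stay silent in the model as unresolved.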